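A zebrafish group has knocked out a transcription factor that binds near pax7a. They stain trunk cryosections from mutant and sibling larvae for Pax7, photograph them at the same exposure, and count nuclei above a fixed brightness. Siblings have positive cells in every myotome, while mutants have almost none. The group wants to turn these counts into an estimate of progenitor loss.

Let a nucleus contain an amount p of Pax7. Its signal above background is roughly ap, where a is staining efficiency. It is counted if ap exceeds a threshold T. With N cells present,

expected count = N × P(p > T/a).

Identical processing equalizes T and a, but the mutation may lower p. The count ratio therefore equals the true cell ratio multiplied by the ratio of detected fractions. If sibling nuclei sit at three times threshold, a fourfold drop in protein hides a typical cell without killing it.

To recover N, raise a without raising background, and judge success in mutants, since sibling counts are already near their ceiling. On adjacent mutant sections, compare citrate retrieval, acetone (−20°C for 10 minutes, then 10 minutes of air-drying before blocking) and both, including no-primary controls. Support for acetone is slight and comes from mouse tissue, so it may not help fish.

Use the best treatment on both genotypes and normalize to myosin-positive area. No treatment recovers cells with p = 0, so check an independent marker or lineage label before claiming absence.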